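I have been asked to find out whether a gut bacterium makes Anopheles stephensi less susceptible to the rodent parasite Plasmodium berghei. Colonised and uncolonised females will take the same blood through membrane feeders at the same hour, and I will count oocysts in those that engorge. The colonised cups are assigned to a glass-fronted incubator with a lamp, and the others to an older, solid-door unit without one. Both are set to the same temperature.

Only one incubator has a lamp, so my controls would spend the hours around their meal in darkness. In Anopheles coluzzii with P. falciparum, that raises oocyst prevalence and intensity despite matched feeding times and similar meals. I could end up crediting the bacterium with protection that comes from the lighting. For my species this is only a working expectation, but picking engorged females would be no safeguard.

I will fit a matching lamp and timer in the older unit and put both groups in each incubator. Every cup will get three hours of darkness before feeding, foil during it, and about 18 hours in an opaque box afterwards, followed by a 12:12 cycle. I will check temperature and humidity in the boxes.

To test the expectation, I will split uncolonised females between dark and lit cups in one incubator over several feeds and compare meal sizes in a subsample. I will model infection as binomial and counts as negative binomial, with bacterium, lighting and incubator fixed, and feed and cup random.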